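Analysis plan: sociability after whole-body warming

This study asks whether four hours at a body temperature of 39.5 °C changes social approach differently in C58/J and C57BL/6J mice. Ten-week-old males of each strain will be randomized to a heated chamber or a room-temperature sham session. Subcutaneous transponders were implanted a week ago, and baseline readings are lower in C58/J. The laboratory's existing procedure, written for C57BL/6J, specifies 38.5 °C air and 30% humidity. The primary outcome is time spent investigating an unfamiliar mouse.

Exposure will be defined by body temperature, with a separate chamber setting for each strain. A shared 38.5 °C would drive C58/J above 40 °C despite its lower baseline, endangering the animals and confounding strain with heat dose. C58/J is expected to need air about 5 °C cooler. That figure rests on limited evidence, so it will be verified in our chamber before enrolment, under stopping rules agreed with the veterinarian.

1. Three pilot C58/J mice will begin at 33.5 °C.
2. Temperatures will be logged at five-minute intervals until steady, and at least every twenty minutes afterwards.
3. A plateau below target will prompt an increase of 0.5–1 °C. The setting will be reduced whenever the warmest animal approaches 40 °C.
4. Distress or a reading of 40.5 °C will trigger removal and cooling.
5. The setting will be fixed once every individual trace remains at 39.5 ± 0.5 °C for the session.

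The primary test will be the strain-by-heating interaction. Both chamber settings and the achieved body temperatures will be reported alongside it.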